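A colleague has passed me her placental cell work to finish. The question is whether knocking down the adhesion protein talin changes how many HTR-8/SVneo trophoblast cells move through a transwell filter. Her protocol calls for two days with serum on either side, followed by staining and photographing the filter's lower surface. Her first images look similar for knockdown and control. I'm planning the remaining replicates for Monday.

With less talin, cells might get through and then slip off, leaving the filters looking identical despite extra crossing. Two days in serum adds to that risk. I can't assume trophoblasts do this, so I'll keep the lower wells and count both settled cells and viable floaters. For filter and floor separately, I'll multiply cells per field by surface area over field area. Then I'll compare filter totals, lower-well totals, and their sum, checking division and survival before attributing a difference to crossing. Her photographs tell me only what stayed on.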